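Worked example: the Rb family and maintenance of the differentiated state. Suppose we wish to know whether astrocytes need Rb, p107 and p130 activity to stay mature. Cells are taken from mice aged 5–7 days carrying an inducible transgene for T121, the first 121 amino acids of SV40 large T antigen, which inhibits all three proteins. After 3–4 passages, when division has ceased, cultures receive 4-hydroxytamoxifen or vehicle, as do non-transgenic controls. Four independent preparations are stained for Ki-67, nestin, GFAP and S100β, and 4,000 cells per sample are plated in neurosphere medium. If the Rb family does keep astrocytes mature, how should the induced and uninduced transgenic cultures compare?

The induced cultures should show more Ki-67 and nestin, weaker GFAP and S100β, and many more neurospheres. Uninduced cultures should stay quiescent, retain their astrocyte markers and form few spheres, like the non-transgenic controls.

Inhibiting all three proteins frees E2F transcription factors and leaves no family member to compensate, so cells that depend on them should resume division and regain progenitor traits. Could T121 do this through another target? The obvious candidate is p53, but large T antigen binds it through a region well beyond residue 121. The fragment retains the Rb-binding motif and the J domain that helps inactivate the family, so Rb-family inhibition is the sound reading of these changes.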